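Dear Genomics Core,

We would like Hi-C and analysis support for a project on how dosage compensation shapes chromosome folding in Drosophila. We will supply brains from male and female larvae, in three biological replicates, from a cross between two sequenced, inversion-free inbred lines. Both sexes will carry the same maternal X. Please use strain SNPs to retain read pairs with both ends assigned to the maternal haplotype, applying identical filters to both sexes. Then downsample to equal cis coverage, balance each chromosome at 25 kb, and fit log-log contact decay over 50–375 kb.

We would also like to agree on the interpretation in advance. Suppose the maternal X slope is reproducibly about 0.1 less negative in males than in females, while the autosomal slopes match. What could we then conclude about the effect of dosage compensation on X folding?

A slope that is 0.1 shallower means that, relative to contacts at 50 kb, the male X has about 22% more contacts at 375 kb. If that holds across replicates, I would take it seriously. The shared maternal X rules out sequence and SNP density as explanations, downsampling deals with depth, and inversion-free lines remove an obvious structural complication. Matching autosomes also make a general difference in fixation or library quality unlikely.

My difficulty is that the female X has a partner and the male X does not. In Drosophila, homologues pair extensively in somatic cells, including those of the larval brain. You would therefore be comparing a compensated, unpaired chromosome with an uncompensated, paired one. Pairing could change how stiff the chromosome is, how often it folds back on itself, and which ends compete for ligation. Any of these could plausibly shift the slope over this range.

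At first sight, the haplotype filter seems to solve this. Requiring two maternal ends does remove ligations between the maternal and paternal X, apart from assignment errors. But the retained reads still come from a chromosome that was lying against its homologue when it was fixed, and filtering cannot undo any effect on its shape. The autosomes cannot settle the matter either, because they are paired in both sexes. Compensation and pairing both predict a change confined to the X.

I also doubt that finding a stronger effect near MSL binding sites would be decisive, since those sites lie in active chromatin, where pairing may also be tighter. Separating the explanations requires changing compensation while X copy number stays fixed.

I would agree in advance to conclude that the maternal X has a shallower contact decay in male brains, consistent with an effect of dosage compensation, the absence of a paired homologue, or both. I am confident that this design alone cannot say how much, if any, is due to compensation. If you need that causal claim, I would add males with verified MSL2 depletion in the brain and matched control males carrying the same X. A shift toward the female slope would then support a contribution from compensation.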